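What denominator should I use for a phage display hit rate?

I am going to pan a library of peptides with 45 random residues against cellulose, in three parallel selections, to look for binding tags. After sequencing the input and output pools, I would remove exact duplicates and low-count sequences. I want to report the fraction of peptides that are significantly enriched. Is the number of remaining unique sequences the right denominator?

Best answer: Removing only exact duplicates leaves near-identical relatives counted separately. In E. coli plasmid libraries, these can survive filtering and replication, and one family can comprise about a fifth of retained sequences. Relatives that enrich alike would repeat evidence, biasing your fraction and tightening its interval. How often phage libraries contain large families isn't established, but clustering is cheap, so do it. Group sequences by mismatches and keep each family's most precisely measured member. Give both totals, count the significantly enriched representatives, and use the number of families for your denominator and interval.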